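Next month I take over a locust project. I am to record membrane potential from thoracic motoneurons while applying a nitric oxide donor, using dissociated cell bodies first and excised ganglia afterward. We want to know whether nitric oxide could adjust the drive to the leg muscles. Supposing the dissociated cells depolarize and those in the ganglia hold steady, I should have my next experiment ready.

Locust ganglia make nitric oxide, so blaming the network would be premature. In the snail Helisoma, an excised ganglion's synthase activity hides B19's depolarization to 100 µM NOC7, and blocking the enzyme restores it. That may not hold in an insect, but it tells me where to begin. I will borrow the snail treatment, 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole, and retest my unchanged dose alongside time-matched vehicle controls. I will pursue synaptic input if nothing returns once I have verified enzyme block and donor penetration.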